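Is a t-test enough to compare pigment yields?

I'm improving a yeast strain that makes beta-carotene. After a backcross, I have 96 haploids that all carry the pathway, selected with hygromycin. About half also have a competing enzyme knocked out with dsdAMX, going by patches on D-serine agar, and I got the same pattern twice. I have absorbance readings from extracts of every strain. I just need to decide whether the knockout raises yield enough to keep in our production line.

A t-test may be fine, but verify the two groups first. D-serine patches can mislabel strains considerably more often than antibiotic patches do. Getting the same pattern twice won't reveal a consistent mistake, and a half-and-half split survives errors that run both ways.

This could change your decision. With equal groups, randomly mislabeling 15% of each would hide about 30% of the yield difference. If high producers grow poorly and get scored as negative, the bias could be worse.

Your whole set needs only 96 colony PCRs, plus the parents and a water blank. Sample the stocks you extracted from, including the D-serine negatives. Pair a primer beside the gene with two opposing primers, one in dsdAMX and one in the native sequence, so that knockout and wild type give different sizes. No band means you should repeat the reaction, and two bands mean you should restreak and check ploidy. Recheck mismatches from single colonies, drop unresolved strains, and then run your test.

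The evidence for this problem is limited, so count your mismatches to learn how your own medium performs.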